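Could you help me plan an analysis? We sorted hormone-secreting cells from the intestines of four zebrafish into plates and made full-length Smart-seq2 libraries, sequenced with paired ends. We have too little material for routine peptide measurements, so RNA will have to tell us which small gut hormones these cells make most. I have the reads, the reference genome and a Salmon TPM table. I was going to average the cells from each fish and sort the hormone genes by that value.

Sort by coverage of the coding sequence (CDS) instead. A hormone precursor can occupy little of its transcript, and some genes collect most of their reads in a long 3′ untranslated region (UTR). Salmon credits those reads to the transcript, so a scarcely made hormone can look dominant, in sorted cells just as in whole glands.

1. Pool cells by fish, align with STAR, and check each precursor's annotated start and stop against the alignments.
2. Divide aligned bases within each CDS by its length to get depth. Count overlapping mates once, split multimappers fractionally, and merge indistinguishable paralogues.
3. Divide each depth by the total for all coding genes, multiply by one million, and rank the means across fish.
4. Plot coverage for the leaders and for genes that moved sharply, confirming reads over the mature hormone. Where UTR reads explain a move, trust the CDS rank.

Oligo-dT priming can favour 3′ ends throughout a library, so judge any excess against similarly long transcripts. This correction is reasoned but unbenchmarked, and it misses translation, processing and stability. Check by mass spectrometry if you can eventually pool enough cells.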